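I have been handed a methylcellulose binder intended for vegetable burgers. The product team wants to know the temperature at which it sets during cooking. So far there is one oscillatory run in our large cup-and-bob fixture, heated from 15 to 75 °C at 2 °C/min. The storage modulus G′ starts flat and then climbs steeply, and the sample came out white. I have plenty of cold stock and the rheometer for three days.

Before quoting that climb, I need to know whether the temperature axis is right. My instinct is to subtract a little for sample lag, but fast heating can also make a transition read low. One plausible, unproven reason is a sensor that warms more slowly than the liquid. Labs disagree about this effect, so I must find its direction here.

I will heat fresh portions at 0.2, 0.5, 1 and 2 °C/min, plot onset against rate, and keep only the slow range where it stops moving. If it never settles, I will go slower. A thermocouple in the binder will help separate a readout error from slow association.

I also cannot equate the upturn with setting. Associating chains can raise G′ before they gel or cloud, so I will provisionally call it a pre-gel onset. For setting itself, I will run frequency sweeps at fixed temperatures and find where tan δ, the ratio of loss to storage modulus, is independent of frequency. The team will get both temperatures, separately labeled.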